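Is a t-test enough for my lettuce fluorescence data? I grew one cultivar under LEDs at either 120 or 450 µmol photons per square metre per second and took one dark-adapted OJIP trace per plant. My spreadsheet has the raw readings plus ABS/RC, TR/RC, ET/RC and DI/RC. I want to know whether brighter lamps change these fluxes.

Check the inputs first. Those fluxes assume unconnected photosystems, and growth light can alter connectivity enough to create or flip a difference.

Add columns using your 50, 100 and 300 µs readings, FJ (2 ms) and Fm (maximum):

- W = (F100 − F50)/(FJ − F50)
- WE = 1 − [(FJ − F300)/(FJ − F50)]^0.2
- VJ = (FJ − F50)/(Fm − F50)
- C = (WE − W)/[VJ × W × (1 − WE)]

Scale each row's four fluxes by that row's 1 + C. Run your test before and after scaling, and report both. Reading curvature as connectivity is still debated, so call any conclusion that changes model-dependent.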